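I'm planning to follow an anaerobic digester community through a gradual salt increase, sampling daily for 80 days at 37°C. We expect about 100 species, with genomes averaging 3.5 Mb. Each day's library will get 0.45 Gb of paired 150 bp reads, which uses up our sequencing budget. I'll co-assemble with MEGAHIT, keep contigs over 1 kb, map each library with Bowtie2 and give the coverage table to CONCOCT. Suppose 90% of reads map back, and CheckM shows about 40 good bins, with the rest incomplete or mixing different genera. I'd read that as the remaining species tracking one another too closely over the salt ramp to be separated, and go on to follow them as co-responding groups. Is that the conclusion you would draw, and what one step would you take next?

CONCOCT groups contigs by sequence composition and measured coverage. Species can therefore merge because their trajectories really match, or because the measurements are too noisy to reveal a difference. A gradual salt ramp makes shared trajectories plausible, but failed bins alone cannot distinguish these explanations.

Insufficient total sequence is one candidate. Eighty libraries provide 36 Gb for about 350 Mb of genomes, or roughly 100-fold coverage at average abundance, which is ample for assembly. Rare species could still assemble poorly, and 90% mapping would not exclude that, because abundant organisms supply most reads. This could explain some incomplete bins, though less directly the mixed ones. Closely related strains can also fragment assemblies, but would not readily explain mixtures of genera.

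Daily depth is more troubling. Each library gives an average species only about 1.3-fold coverage, so a 1 kb contig receives roughly four read pairs per day, with counting noise near 50%. A species at one fifth of that abundance receives less than one pair, and its profile contains many chance zeros. CONCOCT log-transforms coverage and does not explicitly model the counting uncertainty of each value. Short contigs from one genome may consequently scatter widely enough to overlap those of another, even when the underlying trajectories differ, although labs report mixed results on whether many shallow samples worsen CONCOCT's bins. Good bins for abundant, well-assembled organisms and mixed or partial bins for the remainder could thus arise without any shared salt response.

This can be tested without more sequencing. Because the ramp is gradual, neighbouring days should be similar enough to combine. Eight-day windows would give the same average 1 kb contig about 34 pairs, reducing noise to about 17% while retaining broad trends. Truly matching trajectories would still match, whereas those blurred by noise could separate.

The co-response conclusion is clearly unsupported as it stands, although counting noise is only the leading alternative. The next step is to sum the existing counts into ten consecutive eight-day windows and rerun CONCOCT on the same contigs, looking for mixed bins to resolve into good genomes.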